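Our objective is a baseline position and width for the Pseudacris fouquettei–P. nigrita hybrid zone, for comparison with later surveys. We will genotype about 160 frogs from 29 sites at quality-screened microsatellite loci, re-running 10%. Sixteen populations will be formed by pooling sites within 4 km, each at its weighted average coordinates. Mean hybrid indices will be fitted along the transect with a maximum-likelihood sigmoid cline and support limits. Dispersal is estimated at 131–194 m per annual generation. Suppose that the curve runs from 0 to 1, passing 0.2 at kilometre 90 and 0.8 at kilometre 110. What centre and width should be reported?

I'll begin with the curve itself. A symmetric sigmoid passing 0.2 at kilometre 90 and 0.8 at kilometre 110 has its midpoint at kilometre 100. Cline width is conventionally the inverse of the maximum slope, so I write p = 1/(1 + exp(−4(x − c)/w)). At kilometre 110 the log odds are ln 4, or 1.386, which gives w = 40/1.386, about 28.9 km.

If this baseline later proved misleading despite clean loci and matching re-runs, where would I look? Pooling is one step that those checks cannot see. Sites 4 km apart span twenty to thirty single-generation dispersal distances, so they could differ genetically, and merging them could create heterozygote deficits. For the cline, though, what matters is the pooling distance relative to the width. The curve is nearly straight over 4 km, so a mean index placed at the weighted mean position stays almost on it. I estimate broadening of roughly one percent or less. Pooling would matter for a zone only a few kilometres wide, but it could not turn such a zone into this one.

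The other invisible step is the definition of width. The 20 km between the 0.2 and 0.8 points is also sometimes called the width. If that were recorded without a label and a later survey used inverse maximum slope, an unchanged zone would seem to have widened by 44%. That is a substantial error, but stating the definition prevents it.

I would report a centre at kilometre 100 and a width of about 29 km along this transect, defined as the inverse of the maximum slope, each with its likelihood support limits. I would give the 20 km interval from 0.2 to 0.8 separately, and archive the transect line and site coordinates so that later surveys can be fitted identically.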